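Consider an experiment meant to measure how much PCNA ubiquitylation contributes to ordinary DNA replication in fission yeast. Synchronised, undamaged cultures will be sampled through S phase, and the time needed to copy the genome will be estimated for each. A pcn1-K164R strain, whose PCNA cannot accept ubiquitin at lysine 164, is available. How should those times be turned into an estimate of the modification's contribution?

The customary estimate is K164R minus wild type, which charges every consequence of the substitution to ubiquitin. Yet in these cells K164R slows bulk replication, and deletion of the ubiquitin ligase Rad18 does not.

Measure duration from S-phase entry, and let K, R and D be the increases over wild type in K164R, rad18Δ and the double mutant. Let U be the cost of losing Rad18-dependent PCNA ubiquitylation, X the substitution's other costs, and Y the deletion's other costs. In a simple additive model:

K = U + X

R = U + Y

D = U + X + Y

K alone cannot separate U from X. If D equals K, however, Y is zero, so U equals R, the shared defect. The remainder, K − R, may reflect an intrinsically poorer PCNA, but subtraction cannot identify its source.

Not all labs obtain the same pattern, so measure all four matched strains in independent cultures. If D exceeds K, withhold the attribution. If they agree, report R as the contribution and list any remainder as unexplained.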